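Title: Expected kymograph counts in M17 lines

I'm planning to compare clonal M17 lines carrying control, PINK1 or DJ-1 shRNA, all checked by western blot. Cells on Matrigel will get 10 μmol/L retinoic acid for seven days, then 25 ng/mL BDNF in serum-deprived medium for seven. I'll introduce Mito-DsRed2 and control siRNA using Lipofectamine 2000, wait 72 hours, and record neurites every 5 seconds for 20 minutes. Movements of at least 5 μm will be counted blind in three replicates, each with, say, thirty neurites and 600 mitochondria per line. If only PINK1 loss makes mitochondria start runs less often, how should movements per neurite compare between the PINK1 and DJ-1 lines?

I can think of movements per neurite as the number of mitochondria present, multiplied by how often each starts a run, the fraction of runs reaching 5 μm, and the recording time. A lower starting rate should therefore lower the count unless another term shifts to offset it.

My first concern is that either knockdown might impair differentiation, leaving shorter neurites with fewer mitochondria. That could lower counts without any transport defect, and if it happened in the DJ-1 line it could hide the PINK1 effect. To cancel a halved starting rate, though, DJ-1 neurites would need about half as many mitochondria as PINK1 neurites. The stated numbers are 600 mitochondria in thirty neurites for each line, or about twenty per neurite in both. On those figures, any difference in differentiation hasn't changed the number available to move, so I can set this aside.

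I also wonder whether the scoring could obscure a change in initiation. At a rough speed of 0.2 to 0.5 μm per second, a 5 μm run takes 10 to 25 seconds, spanning two to five frame intervals. Very brief pauses may be missed, merging some runs, but starts would have to be nearly continuous for that to erase the difference, and neurite mitochondria generally spend much of their time stationary. The premise changes only how often runs begin, so the 5 μm threshold should exclude a similar fraction in each line.

I therefore expect fewer movements per neurite in the PINK1 line than in the DJ-1 line, with DJ-1 close to control. With about twenty mitochondria per neurite and the same 20-minute recording, the reduction should be roughly proportional to the fall in initiation, so half the starting rate would give about half as many movements.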